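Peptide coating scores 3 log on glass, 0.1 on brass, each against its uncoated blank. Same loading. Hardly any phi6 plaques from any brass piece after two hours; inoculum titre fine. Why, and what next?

The brass is almost certainly killing phi6 by itself, through its copper. With the blank already near the detection limit, there is no room to measure a further reduction, so 0.1 log doesn't mean the peptide failed.

Run coated and bare brass at 0, 5, 15 and 30 minutes, with bare glass alongside to show natural decay, and compare where the brass blank still gives plenty of plaques, ideally close to glass. Elute into broth with a chelator such as EDTA, plate promptly with divalent cations restored, and spike an eluate to confirm neutralisation. Good recovery at zero followed by rapid decline supports surface killing. Poor recovery at zero points to elution or copper carryover.

If brass kills too quickly to separate them, test the peptide on stainless steel, checking that blank against glass too, and report the peptide's contribution on brass as not determinable. You can still report coated brass against bare glass, labelled as the activity of metal and coating together.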